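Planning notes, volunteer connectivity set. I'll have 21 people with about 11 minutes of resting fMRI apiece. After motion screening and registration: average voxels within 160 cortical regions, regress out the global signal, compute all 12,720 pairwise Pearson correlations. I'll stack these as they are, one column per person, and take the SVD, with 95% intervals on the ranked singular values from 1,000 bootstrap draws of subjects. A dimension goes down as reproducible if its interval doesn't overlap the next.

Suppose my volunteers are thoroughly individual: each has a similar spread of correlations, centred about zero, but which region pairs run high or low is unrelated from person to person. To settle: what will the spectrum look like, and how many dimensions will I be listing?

The obvious expectation is a flat spectrum. Unrelated, zero-centred columns of 12,720 entries are almost orthogonal, and similar spreads give them similar lengths. Calling that length L, I should get 21 singular values close to L, sloping gently, with each dimension carrying roughly 5% of the variance. There is no shared mean pattern to supply a large first component.

Could the bootstrap manufacture one? Drawing with replacement duplicates people, and a person drawn k times contributes a singular value of about L times the square root of k. A typical draw contains 13 or 14 distinct people, with someone appearing three or four times. Its spectrum will therefore start at roughly 1.7 to 2 L and end in seven or eight zeros, looking much more structured than the original.

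To get onto my list, though, a rank needs an interval clear of the next. The largest multiplicity varies from about two to five between draws, and the runner-up is usually two or three, often tying with it. That gives rough intervals of 1.4 to 2.2 L for the first value and 1.4 to 1.8 L for the second, which overlap heavily. Further down, the steps between doubles, singles and zeros fall at different ranks in different draws, so those neighbours overlap too.

The first expectation holds. The observed spectrum will be nearly flat, and I will list no reproducible dimensions.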